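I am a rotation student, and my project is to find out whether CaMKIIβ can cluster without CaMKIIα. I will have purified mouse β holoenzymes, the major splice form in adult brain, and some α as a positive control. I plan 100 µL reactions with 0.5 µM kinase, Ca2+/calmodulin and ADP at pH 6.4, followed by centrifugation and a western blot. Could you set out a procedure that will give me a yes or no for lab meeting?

Your answer will depend chiefly on the centrifuge, so reserve one that reaches 100,000 × g. Under your conditions, induction hardly changes the β pellet at the 16,000 × g commonly used for α, but it gives a clear increase at the higher force. A beautiful α band from a microcentrifuge would not show that the same run could collect β clusters.

First, pre-clear each stock at 100,000 × g for 45 min at 4 °C, and use the supernatants.

Next, assemble the induced reactions. Each contains 0.5 µM kinase, 25 mM PIPES pH 6.4, 20 mM KCl, 10 mM MgCl2, 0.5 mM dithiothreitol, 0.1 mg/mL BSA and 0.1% Tween 20, plus 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP. Give them 5 min at room temperature.

For the non-induced control, leave out calcium, calmodulin and ADP, add 50 mM EGTA, and use pH 7.4. Prepare another EGTA control at pH 6.4 so that you can separate the effect of the additions from that of acidity.

Spin one complete set at 100,000 × g for 30 min at 4 °C, and a duplicate set at 16,000 × g for the isoform comparison. Two isoforms, three conditions and two forces make twelve tubes.

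Finally, remove the supernatants, dissolve the pellets, and blot equal proportions of each. Express every induced pellet relative to the controls for that isoform at that force.

You should expect β to respond less than α in both sets. Its clusters might sediment slowly because they are smaller or less dense, but that is unproven, and free holoenzymes might contribute to the extra high-speed pellet. Keep cluster size off your slides, and give your yes or no from the induced and control β tubes spun at 100,000 × g.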